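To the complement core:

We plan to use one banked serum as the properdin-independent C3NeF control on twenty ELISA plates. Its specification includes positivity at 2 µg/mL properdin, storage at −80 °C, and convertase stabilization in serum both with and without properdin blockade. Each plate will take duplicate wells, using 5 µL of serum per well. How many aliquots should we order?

From the core:

I checked the label before counting, since a signal that clears a threshold at one low dose can conceal substantial inhibition. Properdin-inhibited antibodies often remain ELISA-positive at 2 µg/mL, and pass for independent when that is the only evidence.

Your serum, however, also stabilizes the convertase whether or not properdin is available. That is the definition of independence, and an inhibited antibody would have been active only under blockade. The label stands, with no further typing needed.

Order twenty single-use aliquots of 15 µL to allow for pipetting loss, plus four spares. Thaw one per plate and run it as your independent control.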